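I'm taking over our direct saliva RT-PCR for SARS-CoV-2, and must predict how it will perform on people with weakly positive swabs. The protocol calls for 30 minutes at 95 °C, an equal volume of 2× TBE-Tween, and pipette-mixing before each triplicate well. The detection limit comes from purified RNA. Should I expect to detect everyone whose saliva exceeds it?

That limit describes a clean solution, whereas my wells will get a little of everything in the specimen. Other ingredients can conceal a target that is plentiful enough to measure. Pooling seawater extracts does this in dye assays: negatively charged surfactants mask positively charged ones, probably by binding them.

My masking agent would probably be particulate matter, raised afresh before every well. So I should expect that some threshold cycles may come late, and some positives may disappear. All three replicates could agree, and I'd wrongly decide those people shed nothing into saliva.

I'll finish mixing when the buffer goes in, leave the tubes standing for at least five minutes, and take all three 5 µL portions from the top. Other labs don't uniformly see a gain, so I'll first try both handlings on individual salivas spiked with inactivated virus. I still won't promise complete detection. Settled samples can lose viral signal with the RNase P control intact, so I'll extract RNA from unexpected negatives.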